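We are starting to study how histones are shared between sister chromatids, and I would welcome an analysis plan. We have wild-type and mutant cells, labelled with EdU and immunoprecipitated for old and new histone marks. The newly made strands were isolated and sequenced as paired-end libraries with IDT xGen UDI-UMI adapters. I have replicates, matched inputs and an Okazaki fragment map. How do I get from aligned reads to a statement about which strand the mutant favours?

Settle strand orientation first, because it can reverse your conclusion while leaving every plot convincing. One would expect read 1 from a Y-adapter library to match the captured strand. For SCAR-seq with your adapters, however, it is reported to match the complement. The standard partition score must then be multiplied by −1.

1. Assign each fragment to F if read 1 aligns forward, or to R if it aligns in reverse. Look through your pipeline for any existing strand swap or use of read 2, so that you correct only once.
2. Express both signals as counts per million in 1 kb bins, then smooth across 30 bins in each direction.
3. Treat the inputs likewise, subtract them strand by strand, and raise any negative value to zero.
4. Exclude bins where neither strand reaches 0.3 counts per million. This threshold and the bin settings are starting points from mouse stem cells.
5. Compute **(R − F)/(R + F)**, which is positive when the nascent forward strand carries more signal.
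6. Average around the initiation zones in your Okazaki map. A mark favours the leading strand if it scores below zero to the left and above zero to the right.
7. Take a known control through the same adapters and analysis. H4K20me2 is strongly biased to the leading strand in MCM2-2A cells and moderately biased to the lagging strand without POLE4. A mirror image means that your sign is wrong.

Give that last step priority. The basis for the correction is a methods note quoting the supplier, with no side-by-side test, and it should not be assumed for other UMI adapters. Your present samples cannot substitute for the control: matching replicates, a balanced wild type and opposing old and new marks all persist when every sign is flipped.

Finally, the score compares sisters without measuring total histone. Before describing reduced asymmetry as improved recycling, use ChOR-seq with spike-in normalisation to exclude loss from the favoured strand.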